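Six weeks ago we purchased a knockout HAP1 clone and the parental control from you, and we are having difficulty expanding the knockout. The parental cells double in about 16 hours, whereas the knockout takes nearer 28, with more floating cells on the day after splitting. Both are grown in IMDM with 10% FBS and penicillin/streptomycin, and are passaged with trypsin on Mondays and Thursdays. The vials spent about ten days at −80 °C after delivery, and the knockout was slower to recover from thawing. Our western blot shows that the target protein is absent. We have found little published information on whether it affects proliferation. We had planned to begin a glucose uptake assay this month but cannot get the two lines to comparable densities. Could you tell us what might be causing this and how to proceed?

The slower growth most likely reflects the knockout or a peculiarity of this clone, since storage stress should fade within a few passages.

1. Rule out mycoplasma by testing both lines.
2. Split the knockout by density, about 1:3 to 1:5 at 70% confluence, with minimal trypsin, as oversplitting worsens losses. Freeze backups in liquid nitrogen.
3. Compare ploidy by flow cytometry, because HAP1 cultures turn diploid, changing cell size and potentially uptake.
4. For the assay, trial seeding 1.3, 1.6 and 2 times as many knockout cells 24 hours beforehand, and normalise uptake to protein.

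If growth stays poor, send us the lot number and ask about a fresh vial or independent clone. A second slow clone, or rescue by re-expression, would implicate the gene.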